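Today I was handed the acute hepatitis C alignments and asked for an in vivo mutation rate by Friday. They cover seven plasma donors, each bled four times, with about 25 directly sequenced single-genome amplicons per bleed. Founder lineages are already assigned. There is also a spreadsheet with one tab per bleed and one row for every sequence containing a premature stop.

Adding up the rows would overstate the rate if any stop has been passed on, and removing duplicates tab by tab would miss those that survive between bleeds. Such survival probably depends on intact genomes sharing the cell, although that mechanism is inferred. I can look for descent myself through persistence and linked mutations.

Could matches be coincidence? With 100 genomes per donor, about 500 routes to a stop and a rate near 0.00003, I expect 500 × 4,950 × (0.00001)², or about 0.00025 matching pairs. I can ignore that.

Hotspots would break this arithmetic, so I'll screen for APOBEC3 editing first. If it appears, its targets get their own rate, and their repeats stay separate unless I see shared ancestry.

Then I'll join the tabs and keep one row per donor, founder lineage, position and substitution. That gives N. For T, I'll total the possible stop-creating changes across all scored genomes, identical ones too. Friday's figure will be 3N/T with exact Poisson limits, accompanied by the repeat list and the all-rows estimate.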